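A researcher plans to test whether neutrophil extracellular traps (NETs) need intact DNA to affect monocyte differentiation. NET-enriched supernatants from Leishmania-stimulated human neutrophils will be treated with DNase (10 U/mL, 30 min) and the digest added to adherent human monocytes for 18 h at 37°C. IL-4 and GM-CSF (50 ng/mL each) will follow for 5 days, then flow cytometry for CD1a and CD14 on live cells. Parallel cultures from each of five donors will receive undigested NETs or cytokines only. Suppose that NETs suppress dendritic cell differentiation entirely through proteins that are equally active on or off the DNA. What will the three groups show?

The active proteins start in the supernatant, attached to DNA. DNase cuts that scaffold and releases them, but because the whole digest is transferred, none are discarded with a pellet or filtrate. Thirty additional minutes should cause little protein loss, and their activity is assumed to be the same once free. Both NET groups therefore receive essentially the same active dose for 18 hours, and any later medium change affects them alike.

DNase also enters the culture and could conceivably alter differentiation. To change the comparison, however, it would have to reverse the suppression or cause substantial suppression itself. A diluted extracellular nuclease has little access to the DNA of living monocytes, so neither is likely. A DNase-only well would confirm this.

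At harvest, undifferentiated cells may cling to the plastic, so adherent and floating cells should be pooled before staining to avoid understating suppression.

The cytokine-only cultures should become mostly CD1a-positive and CD14-low or negative. Undigested NETs should give fewer CD1a-positive cells and greater CD14 retention, and digested NETs should give about the same suppression within each donor. DNase will not restore differentiation, correctly indicating that intact DNA is unnecessary, although that result alone would not identify proteins as the cause.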